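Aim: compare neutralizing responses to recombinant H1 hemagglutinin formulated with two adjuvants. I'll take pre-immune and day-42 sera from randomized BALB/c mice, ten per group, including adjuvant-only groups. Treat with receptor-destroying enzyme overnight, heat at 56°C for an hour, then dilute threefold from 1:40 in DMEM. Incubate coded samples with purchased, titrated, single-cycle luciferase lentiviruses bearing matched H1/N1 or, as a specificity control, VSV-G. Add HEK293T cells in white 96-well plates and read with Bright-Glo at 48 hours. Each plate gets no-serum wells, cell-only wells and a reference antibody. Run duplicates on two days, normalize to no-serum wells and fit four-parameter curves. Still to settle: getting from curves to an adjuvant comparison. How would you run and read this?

Entry through H1 depends on sialic acid, so the serum treatment deserves the first look. Mouse serum contains sialylated inhibitors that can mimic neutralization, and receptor-destroying enzyme removes them, but any surviving enzyme could strip receptors from the HEK293T cells. VSV-G would not reveal this because it uses a different receptor. However, an hour at 56°C should inactivate both the enzyme and complement, and identically treated pre-immune and adjuvant-only sera would expose any remaining effect.

Antibodies against neuraminidase could complicate the reading of sera raised by infection or whole-virus vaccination, but these mice receive only hemagglutinin. H1 also needs proteolytic activation, which HEK293T cells supply poorly. A purchased stock with a functional titer should already be activated, and a single-cycle assay needs no further cleavage. Pseudoviruses can be more sensitive than authentic influenza to stalk antibodies, which limits claims about protection but still allows a comparison of entry-blocking activity.

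For the analysis, subtract cell-only background, normalize to no-serum wells, and take the reciprocal dilution at which each fitted curve crosses 50% infection. This avoids relying on the midpoint of an incomplete curve. Average the log titers across the two days to give one value per mouse, using the reference antibody to judge whether plates agree. Sera that never reach 50% inhibition are reported as below 40, while those still above it at the last dilution need further dilution. Pre-immune, adjuvant-only and VSV-G results serve as specificity checks and are not subtracted.

The risk of a misleading comparison appears low, and it is reasonable to go ahead as planned with fairly high confidence. Report the ratio of day-42 geometric mean titers between the two vaccine groups, with a 95% confidence interval from a Welch comparison of log titers, or a censored model if some fall below range.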